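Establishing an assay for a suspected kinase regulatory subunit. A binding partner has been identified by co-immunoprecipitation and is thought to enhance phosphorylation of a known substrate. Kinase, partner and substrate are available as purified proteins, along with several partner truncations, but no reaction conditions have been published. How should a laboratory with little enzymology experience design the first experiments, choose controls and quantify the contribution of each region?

First find conditions where the kinase alone gives a weak, linear signal, then titrate in the partner.

Start with 20 µL reactions at 30 °C containing 10 nM kinase and 2 µM substrate in 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA. Add 200 µM ATP and stop with SDS sample buffer at 0, 2, 5, 10 and 20 minutes. Adjust the kinase to keep conversion below about 10%.

Radiolabelled ATP with phosphorimaging is sensitive and shows which protein is modified. Without isotope facilities, use a phosphosite blot with a standard curve, or Phos-tag gels if no antibody exists.

Include these controls:

- Omit ATP and kinase separately to establish background.
- Test partner plus substrate to detect contaminating kinases.
- Substitute storage buffer and an unrelated, similarly tagged protein to exclude nonspecific stimulation.

Next, preincubate kinase for ten minutes with each partner construct, in threefold steps from about 3 nM to 3 µM. Fit initial rate against concentration across three independent experiments, reporting maximal stimulation and EC50 alongside full-length partner. A higher EC50 suggests weaker binding, while a lower plateau suggests impaired activation or substrate recruitment. Check that inactive truncations are folded before interpreting them.

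If nothing stimulates, lower the substrate tenfold, because saturation can hide an effect on Km.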